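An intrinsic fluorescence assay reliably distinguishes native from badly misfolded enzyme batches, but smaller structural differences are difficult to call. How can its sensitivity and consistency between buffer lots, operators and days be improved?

Measure spectral shape against a reference batch in every run, since ratios cancel most concentration and lamp variation.

1. Report the blank-subtracted 350/330 nm ratio in triplicate, exciting at 295 nm with absorbance below 0.1.
2. Freeze single-use reference aliquots and exchange reference and samples into the same buffer, so that lot effects cancel.
3. Fix slits, equilibration time and temperature (25 ± 0.2 °C), and spin out aggregates.
4. Add a thermal ramp at 1 °C per minute, because stability often changes when spectra barely do.
5. Set limits from about 20 reference runs across operators and days, then test sensitivity with 2, 5 and 10% misfolded spikes.

Settle borderline batches by specific activity and size exclusion, as fluorescence can miss changes far from tryptophans.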